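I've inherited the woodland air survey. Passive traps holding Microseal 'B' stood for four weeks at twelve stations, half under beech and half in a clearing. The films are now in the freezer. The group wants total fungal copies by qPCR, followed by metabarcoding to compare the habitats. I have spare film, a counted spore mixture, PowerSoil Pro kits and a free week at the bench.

These spores are sitting on an adhesive that survives bead-beating, so I can extract them film and all. I should get about what directly pipetted spores would give. Releasing them with acetone or ethanol and extracting the evaporated residue could leave nothing that amplifies. Whether that loss comes from spores staying behind, transfer losses or dissolved glue is unresolved.

My procedure will be as follows.

1. I'll cut several 3 × 1 cm pieces per trap for separate extraction, since spores may land unevenly.
2. I'll fold each loosely, with just the edges in contact. Pressing it flat would hide the catch from the beads.
3. Each piece goes into a PowerSoil Pro bead tube with 800 µL of lysis buffer.
4. I'll run two sets of three 45-second cycles at 4.5 m/s, pausing 15 seconds between cycles and cooling on ice after each set.
5. I'll complete the purification and elute in about 36 µL.

Before using any field material, I need a recovery check, because the supporting evidence is slim and sets no firm detection limit. I'll dry a tenfold spore series onto spare film overnight and extract it in replicate, alongside identical aliquots without film, unused film and reagent blanks.

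From the standards I'll fit Cq = m × log10(copies) + b and calculate efficiency as E = 10^(−1/m) − 1. Each extract contains 10^((Cq − b)/m) × elution volume / template volume copies. Film copies divided by no-film copies should come out near one, and I won't read a slightly higher value as a benefit of the film. The lowest load that consistently amplifies will be my detection limit.

Four weeks outdoors is a reasonable exposure for metabarcoding, but I'll suggest a weekly pilot series before next season.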